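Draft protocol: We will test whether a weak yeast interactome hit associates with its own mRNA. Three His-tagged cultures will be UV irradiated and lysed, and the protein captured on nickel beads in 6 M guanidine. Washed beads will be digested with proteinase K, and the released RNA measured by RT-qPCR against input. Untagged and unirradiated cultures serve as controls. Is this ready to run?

Comments: Weak hits make me ask whether unusual molecules could fail an entry requirement. Identifying positives by one typical trait misclassifies those without it, much as silenced synapses pass for active when their fluorescent marker is too dim. On a crosslinking gel, a minor RNA-binding form can migrate far from the expected mass and be written off.

That error requires selection by protein size, and this protocol has none. Digesting everything on the beads releases RNA from all captured forms, however they would have migrated. Go ahead as drafted.

1. Process tagged cultures and controls in parallel.
2. Wash, digest and extract the RNA.
3. Run RT-qPCR with the customary DNase treatment and no-reverse-transcriptase wells.
4. Express recovery relative to input, and compare it with both controls.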